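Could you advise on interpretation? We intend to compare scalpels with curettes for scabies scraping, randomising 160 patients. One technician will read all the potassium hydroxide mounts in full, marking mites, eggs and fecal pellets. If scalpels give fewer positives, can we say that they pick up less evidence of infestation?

Not from that alone. Your comparison could change the target's form, while your readout accepts only certain forms. A difference in processing can then masquerade as something else. In one bacterial mutant, sequencing that captures just one kind of RNA end sees certain cuts only after trimming, and so misplaces them.

Blades cut mites apart. I don't know which tool does so more, but if it is the scalpel, you could blame it for failing to collect material that is on the slide.

Scrapings often contain fragments without intact mites or eggs, and a full scan doesn't ensure that they are counted. Give your technician reference images and two more categories: mite fragments (mouthparts, legs, body pieces) and eggshell fragments (split shells, halves, slivers, scraps). Compare the tools with and without these. A gap caused by breakage should narrow when fragments count.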